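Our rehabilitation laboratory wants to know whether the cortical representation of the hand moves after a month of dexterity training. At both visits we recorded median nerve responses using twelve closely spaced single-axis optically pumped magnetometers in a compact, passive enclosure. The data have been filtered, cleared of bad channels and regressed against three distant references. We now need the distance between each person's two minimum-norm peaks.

A quick subtraction could mistake interference-driven displacement for plasticity. Each recording is b = Lj + Nh + e, combining brain fields Lj, residual uniform field h seen through unit sensor orientations N, and noise e. Choosing M = I − N pinv(N) gives MN = 0, so Mb = MLj + Me. Therefore, localise Mb using ML, at three below full rank.

This homogeneous field correction may halve amplitudes yet remove proportionally more noise. Evidence is limited, so compare |peak mean − baseline mean| / baseline standard deviation with and without it. If that improves across participants and peaks remain plausible, use it for both visits before measuring distances.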